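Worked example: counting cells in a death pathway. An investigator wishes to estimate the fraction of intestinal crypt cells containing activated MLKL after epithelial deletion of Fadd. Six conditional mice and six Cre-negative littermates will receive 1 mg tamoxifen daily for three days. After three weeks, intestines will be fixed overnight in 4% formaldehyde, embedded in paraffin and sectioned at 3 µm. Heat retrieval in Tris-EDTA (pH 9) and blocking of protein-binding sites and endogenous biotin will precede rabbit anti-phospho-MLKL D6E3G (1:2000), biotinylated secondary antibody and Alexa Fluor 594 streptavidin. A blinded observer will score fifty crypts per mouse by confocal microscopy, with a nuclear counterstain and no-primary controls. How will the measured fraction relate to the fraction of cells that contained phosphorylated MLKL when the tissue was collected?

The count depends on the phosphate surviving processing and on the fluorescence belonging to that epitope. Tamoxifen will have largely cleared after three weeks, and both groups receive it, so the relevant handling begins at collection.

Phosphatases remain active until formaldehyde reaches them, and intestine is rich in alkaline phosphatase. That enzyme, however, faces the lumen and is concentrated on villi, away from cytoplasmic MLKL in crypts. The thin wall fixes relatively quickly, so prompt immersion should limit losses. Paraffin solvents remove lipids but leave crosslinked protein, and hot Tris-EDTA exposes epitopes and inactivates residual phosphatase. Phosphoserine can be destroyed by strong alkali, but retrieval at pH 9 is far milder and should not erase enough to turn most positive cells negative.

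Retrieval can also expose endogenous biotin, which streptavidin would report as signal. Here biotin is blocked afterwards, and no-primary sections would reveal any remainder, along with autofluorescent granules or debris. Cre-negative littermates indicate the background from the primary antibody.

Sectioning has a more direct effect. A 3 µm slice contains only part of each cell, so it can include the nucleus while missing a sparse MLKL cluster. This matters mainly for weakly positive cells, since those with abundant signal should still be detected.

The measured fraction should therefore be a reasonable, probably somewhat low, estimate of the fraction of crypt cells containing phosphorylated MLKL at collection, with conditional mice exceeding near-background littermates. No step is likely to create or abolish that difference. The figure is a snapshot and excludes cells already shed.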